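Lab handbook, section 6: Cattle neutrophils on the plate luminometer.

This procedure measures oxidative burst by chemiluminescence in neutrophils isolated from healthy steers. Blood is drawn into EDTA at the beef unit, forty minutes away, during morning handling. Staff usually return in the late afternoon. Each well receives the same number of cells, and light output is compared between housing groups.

Refrigerating tubes until staff return seems convenient, but chilled neutrophils still enter apoptosis, and burst declines by about six hours.

1. Start isolation within three hours of the first bleed, because equal cell counts cannot compensate for dying cells.
2. Subtract packing, travel, handover and a margin from those hours to find your bleeding window.
3. Send tubes ahead by courier, because switching to ACD buys no time.
4. Compare immediate and longest-delay tubes with annexin V and propidium iodide, because evidence for this limit is thin.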